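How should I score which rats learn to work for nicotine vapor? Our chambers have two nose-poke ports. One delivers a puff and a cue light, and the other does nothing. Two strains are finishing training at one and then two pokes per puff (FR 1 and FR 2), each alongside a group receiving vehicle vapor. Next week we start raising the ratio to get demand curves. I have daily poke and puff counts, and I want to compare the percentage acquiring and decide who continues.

Best answer: Send every rat that earns substantial nicotine on to the higher ratios, even if it pokes both ports equally. While puffs are cheap, poking at random may supply all the drug it wants, and a preference may appear only when puffs cost more. If one strain does this more often, cutting those rats at FR 2 exaggerates the strain gap and leaves you with demand curves for quick discriminators only.

Fix these rules for both strains now.

1. Define substantial from each strain's concurrent vehicle group, run with identical cues and schedules. Rats earn puffs without nicotine too, so another lab's cutoff may mislead. Use the upper 95% confidence limit, mean + t × SD/√n, with n controls and n − 1 degrees of freedom.
2. From session three, score rolling three-session windows. Mean puffs must exceed the vehicle limit for those sessions, and active pokes must average at least twice inactive pokes.
3. After FR 2, verify vapor delivery and exclude delivery failures. Advance rats passing both tests and rats failing only port preference.
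4. Choose an escalation window beforehand. Rats that first reach 2:1 there are late acquirers, and their demand data count. Do not retest intake, which falls with price.
5. Label low-intake rats and those that never discriminate as non-acquirers.
6. Report acquisition after FR 1, after FR 2, and with late acquirers added.

The evidence for this is thin and comes from intravenous work, so check it in your chambers. List which test each rat failed, fit demand with and without late acquirers, and compare intake in all rats and in acquirers alone. Score the vehicle rats too, to gauge false positives.

A vanishing gap does not prove the strains equivalent, and practice, exposure or age could explain late preference. If your question is learning speed, keep the early classification.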